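Seeing almost no Fgf8 around a soaked bead after four hours, one might decide that this growth factor cannot spread through embryonic tissue stripped of heparan sulphate. Yet at one hour its gradient is stronger than normal. It then collapses, probably in part because the bead runs low.

Similarly, two T cell receptors can induce equal amounts of an activation marker overnight, although one is well ahead at four hours. The leader levels off and the laggard closes the gap. By different routes, both systems reach a final state that misrepresents their start.

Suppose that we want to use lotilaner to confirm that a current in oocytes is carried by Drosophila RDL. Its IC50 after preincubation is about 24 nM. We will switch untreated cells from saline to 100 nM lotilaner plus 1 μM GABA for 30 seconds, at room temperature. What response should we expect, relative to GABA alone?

The IC50 describes a late state, as the four-hour gradient and the overnight marker do, while our test concerns the opening seconds. Borrowing it predicts roughly 30% remaining current. This overstates early block, and could lead us to reject a real RDL current as insensitive.

No analogy supplies the correct value, which is particular to this drug and rests on limited evidence. At these concentrations, lotilaner potentiates before it inhibits. Expect a first peak near 130% of control, sagging to slightly above control at 30 seconds, with subsequent peaks near 70%.

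To identify the current, record five 30-second control pulses, one each minute, followed by two to five with lotilaner. Score each against the last control, and look for partial block from the second onward. If only one pulse is possible, use fipronil, which inhibits during the first.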